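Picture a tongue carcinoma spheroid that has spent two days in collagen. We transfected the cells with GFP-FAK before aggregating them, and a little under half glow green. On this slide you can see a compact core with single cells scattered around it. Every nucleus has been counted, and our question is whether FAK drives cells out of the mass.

Your baseline must come from separate, matched spheroids transfected with GFP alone. Why not use the unlit cells here? They live beside the green ones and may be the main responders. Measured against them, FAK could seem to hold cells in while actually driving them out. So take the fraction detached and subtract the corresponding control fraction, first for everyone, then for negatives, then for positives. The evidence that FAK acts on neighbors is mostly qualitative, so confirm it by mixing in labeled, never-transfected cells and scoring those.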